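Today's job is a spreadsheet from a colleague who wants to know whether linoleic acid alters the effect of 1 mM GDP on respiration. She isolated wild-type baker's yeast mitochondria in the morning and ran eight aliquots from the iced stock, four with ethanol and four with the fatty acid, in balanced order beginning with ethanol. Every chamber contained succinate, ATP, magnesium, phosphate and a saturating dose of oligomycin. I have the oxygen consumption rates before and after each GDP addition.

A hasty analysis would lose a valid control by setting her opening trace aside. That precaution belongs to fresh yeast mitochondria that are free to phosphorylate, where GDP can stimulate strongly once and weakly for hours afterward, a drop that balanced order cannot cancel. Her chambers all contained oligomycin, so ADP formed after adding GDP cannot drive respiration through ATP synthase. There is no such stimulation to fade. I will keep all eight traces, subtract each baseline from its rate after GDP, and compare the two groups as she planned.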